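A microbiologist would naturally assume that strong buffer makes any culture fluid safe to assay. Yet acidic, lactate-rich fluid can dim a fluorescent reporter of bacterial membrane damage despite buffering, giving false positives or negatives. The mechanism is unknown.

Similarly, DNA extracted from cat faeces can carry PCR inhibitors that conceal parasites. Washing the faeces with chloroform and methanol beforehand reduces the inhibition. The shared pattern is that material arriving with a sample upsets the readout.

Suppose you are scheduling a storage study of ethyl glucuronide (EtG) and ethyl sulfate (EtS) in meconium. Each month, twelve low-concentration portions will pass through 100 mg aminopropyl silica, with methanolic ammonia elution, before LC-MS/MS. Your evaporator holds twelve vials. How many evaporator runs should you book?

The schedule assumes that one eluate from a dirty material is fit to measure, although substances released alongside a target can hide it.

| Sample | Accompanying material | Readout |
|---|---|---|
| Culture fluid | Acid and lactate | Fluorescence |
| Faeces | Inhibitors | PCR |
| Meconium | Co-eluted impurities | LC-MS/MS |

Obscured peaks could be mistaken for decay in storage. As with faeces, the remedy is removal, but here it happens on the cartridge.

Replace methanolic ammonia with 5:95 ammonium hydroxide (25%)/acetonitrile, which elutes EtS while EtG and impurities remain. Next, 1% formic acid in methanol clears impurities without stripping EtG. After a methanol rinse and drying, 3% acid elutes EtG. Each volume is 1 mL. Mixing the fractions wet creates signal-suppressing ammonium formate, so book two runs for twenty-four vials.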